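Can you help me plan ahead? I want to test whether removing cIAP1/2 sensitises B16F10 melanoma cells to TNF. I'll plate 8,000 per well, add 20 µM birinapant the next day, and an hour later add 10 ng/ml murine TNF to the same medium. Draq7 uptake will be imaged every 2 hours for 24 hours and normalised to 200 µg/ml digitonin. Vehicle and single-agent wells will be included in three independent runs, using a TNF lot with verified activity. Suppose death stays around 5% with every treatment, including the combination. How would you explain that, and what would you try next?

The first thing to weigh is whether an hour is enough to remove the targets. Birinapant binds cIAP1 at nanomolar concentrations and typically triggers degradation within minutes to an hour. Assuming 100 µl per well, you have 2 nmol, or roughly 10¹⁵ molecules, against perhaps 10⁹ to 10¹⁰ target molecules. It also stays present for the next 24 hours. cIAP2 can be less completely removed, but too little drug or too short a pretreatment is an unlikely explanation.

TNF should not run out either. Your dose is roughly 0.2 nM trimer, providing hundreds of thousands of molecules per cell against perhaps thousands of receptors. Draq7 does lag behind apoptosis because it requires membrane rupture, but strongly sensitised cells usually begin dying within hours. A substantial response should therefore give a rising signal by 24 hours, with obvious rounding or blebbing in your images.

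I would read a flat 5% as real resistance under these conditions, meaning that cIAP antagonism alone is insufficient to make TNF lethal. Other brakes, including c-FLIP and inhibitory phosphorylation of RIPK1, can still restrain caspase-8, while B16F10 cells generally express little RIPK3 and so have little necroptotic fallback. Next, I would test TNF with a titrated low dose of cycloheximide to lower c-FLIP, or with a TAK1 inhibitor, each with and without birinapant and alongside inhibitor-only wells. Killing blocked by a caspase inhibitor would show that the apoptotic machinery works but is being restrained. Include a birinapant-sensitive line and a cIAP1 blot at 1 and 24 hours to document drug activity and depletion. If nothing restores killing, check TNF-induced IκBα loss and the levels of TNFR1, RIPK1 and caspase-8, then try interferon-gamma priming.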